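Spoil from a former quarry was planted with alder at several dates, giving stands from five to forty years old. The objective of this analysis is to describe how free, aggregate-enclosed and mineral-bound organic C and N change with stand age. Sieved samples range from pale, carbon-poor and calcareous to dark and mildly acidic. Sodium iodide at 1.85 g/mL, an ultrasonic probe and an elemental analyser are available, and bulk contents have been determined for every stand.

The central decision is to analyse the heavy fraction unwashed. Iodide solution saturates minerals with sodium, and rinsing then lowers salinity and raises pH, which probably disperses particles and dissolves organic matter. About a tenth of total carbon can disappear over three washes. Since losses tend to vary with carbon content and acidity, they could bend the age trend. Evidence comes from few soils and may not transfer exactly to spoil.

1. We will confirm that the NaI powder has negligible C and N, and agree halogen trapping with the analyst.
2. We will record starting dry masses, use NaI throughout, and calibrate sonication in it. Light fractions will be collected before and after sonication and rinsed normally.
3. The final pellet will be aspirated as completely as possible and moved to a tared dish, retaining all transfer water.
4. It will be dried at about 50 °C to constant mass, weighed with its salt, ground in full and stored over desiccant.
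5. Weighed calcareous subsamples will be acid-fumigated for organic C in a fume hood, because iodine may be released.
6. For each element, pool (g/kg spoil) = measured concentration (g/kg fraction) × fraction mass / starting dry mass. Both heavy-fraction terms include salt, so its effect cancels. If a salt-free concentration is needed, that fraction's mass will be approximated as starting mass minus light fractions.
7. Recovery (%) = 100 × summed pools / bulk content. We expect about 90% or better for carbon. Nitrogen above 100% will prompt a search for contamination. NaI can leave a fifth to a half of nitrogen unaccounted for regardless of washing, so nitrogen distributions will be treated as tentative.

Any assay requiring desalted material will use a separate portion, washed minimally and uniformly, with its carbon loss measured against unwashed replicates.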